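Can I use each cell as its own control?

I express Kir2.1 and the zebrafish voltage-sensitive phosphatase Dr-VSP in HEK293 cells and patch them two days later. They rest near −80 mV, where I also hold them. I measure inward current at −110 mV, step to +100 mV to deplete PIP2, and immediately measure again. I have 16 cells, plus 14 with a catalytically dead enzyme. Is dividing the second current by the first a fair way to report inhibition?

Best answer: Yes, the ratio suits your experiment.

It becomes misleading when an enzyme has been consuming lipid before the first measurement. That can happen with rapamycin-recruited phosphatases such as Pseudojanin, which are catalytically active whether recruited or not. A very sensitive current, such as KCNQ1/KCNE1, may be nearly gone before any drug arrives. Labs differ on this, so anyone using those constructs should check uninduced current density against a dead-enzyme control.

Your enzyme, however, is switched on by strong depolarisation. Your cells rest and are held near −80 mV, and your test pulse is more negative still. Dr-VSP is effectively off at those voltages, so your first reading is a valid baseline.

For each cell, calculate inhibition = 1 − (current after / current before), using leak-corrected currents at −110 mV. Use the first depleting step in each recording, or wait for full recovery between repeats. Analyse the dead-enzyme cells identically to account for rundown and the voltage step itself, then report both groups with confidence intervals.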